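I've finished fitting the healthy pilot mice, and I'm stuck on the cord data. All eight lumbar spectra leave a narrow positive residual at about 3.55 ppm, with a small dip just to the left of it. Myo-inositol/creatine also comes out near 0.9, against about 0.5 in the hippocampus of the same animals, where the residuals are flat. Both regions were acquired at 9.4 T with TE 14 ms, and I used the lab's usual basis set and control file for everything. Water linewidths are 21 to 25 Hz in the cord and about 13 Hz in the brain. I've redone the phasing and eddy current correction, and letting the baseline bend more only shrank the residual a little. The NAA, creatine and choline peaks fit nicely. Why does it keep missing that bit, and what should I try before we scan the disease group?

My best bet is that glycine is missing from your basis set or omitted in the control file. It gives a singlet at 3.55 ppm, is much more abundant in cord than hippocampus, and appears to dominate that peak in lumbar grey matter. The fit inflates myo-inositol to cover it, leaving a positive residual there and overshooting the myo-inositol signal near 3.61 ppm, which explains your dip on the left.

- Add glycine simulated for your sequence, restore the usual baseline stiffness, and refit both regions up to 4.2 ppm to include myo-inositol's 4.06 ppm resonance. If I'm right, the peak and dip will vanish together and cord myo-inositol will fall towards your hippocampal value, with little change in hippocampus.
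- If glycine is already being fitted, check for a tight concentration prior or an incorrect chemical shift.
- If the residual persists, check the myo-inositol simulation against your sequence timings and then the macromolecule model, though the flat brain residuals make these less likely.

At your cord linewidths, the two compounds may not separate reliably, and myo-inositol is the likelier one to fail. Accept Cramér-Rao bounds up to about 15%, report how many mice pass per group, and call myo-inositol's change undetermined if most fail. Also report the sum if their correlation is more negative than about -0.5.

Before the disease group, scan phantoms and two or three pilots at a TE near 30 ms, where coupled myo-inositol fades faster than glycine. Keep that extra scan if you need myo-inositol as a glial marker, since glycine changes could mask or mimic gliosis, and plan astrocyte and microglial staining to confirm it.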